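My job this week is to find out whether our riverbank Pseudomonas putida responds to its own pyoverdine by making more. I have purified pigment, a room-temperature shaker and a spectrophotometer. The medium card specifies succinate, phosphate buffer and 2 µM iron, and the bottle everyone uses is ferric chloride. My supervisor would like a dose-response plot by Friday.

Every point on that plot will be compared with the zero dose, so the iron source is my main decision. In neutral phosphate, ferric chloride can leave cells hungry enough to make abundant pyoverdine. Supplying pigment feeds them iron, which could send my curve downward and hide induction. Fresh ferrous sulfate at 2 µM can instead keep the zero dose repressed for two days. Its oxidation in air is no reason to assume that the salts are interchangeable or to add a chelator.

1. I will make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. I will add 0, 1, 3 or 10 µM pyoverdine to triplicate flasks. It goes in ahead of the iron to bind it before it precipitates.
3. At the last moment, I will dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, pass it through a 0.2 µm filter and add 2 mL per liter. A matching series gets ferric chloride.
4. I will inoculate lightly and shake for two days at room temperature.
5. I will read the supernatants at 400 nm in a 1 cm cell and plot A400/0.019 minus the dose, in µM, separately for each salt.

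This approach rests on a single strain, so my ferrous zero has to show growth with almost no pigment. Failing that, I will titrate to the least iron that represses.

The 1 µM dose can bind only half the iron. If 1 µM iron alone still represses, induction at that dose argues against simple sequestration, so I will include that flask too. If available, a foreign pyoverdine will control for iron delivery, once I confirm that it supports a mutant lacking our strain's own pyoverdine receptor. An unusable one would induce through starvation.

A stronger response to the native pigment would fit receptor-mediated feedback without proving it.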